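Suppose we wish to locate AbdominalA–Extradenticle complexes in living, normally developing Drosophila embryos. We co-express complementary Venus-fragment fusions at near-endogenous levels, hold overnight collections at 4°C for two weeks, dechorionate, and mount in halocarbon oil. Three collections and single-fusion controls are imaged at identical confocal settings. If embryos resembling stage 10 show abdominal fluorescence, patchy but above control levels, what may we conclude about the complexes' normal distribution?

I begin with an overnight collection, containing embryos from newly laid to well advanced, some already making both fusions. Where the partners bind, Venus assembles and slowly matures. A cold hold of about a day can help that maturation while leaving many embryos able to resume development.

Here, though, the hold is two weeks. Drosophila embryos have no dormant state that protects them for so long at 4°C. Microtubules depolymerise, ion gradients run down and membranes are damaged. To spoil the map, injury would only need to be common among the embryos I select, and I expect most or all to be dead or badly abnormal. Something resembling stage 10 could simply have died at that stage.

What happens to the signal meanwhile? Assembled Venus is stable and essentially irreversible, so it can outlast the cell's health. It can also leak from damaged nuclei, degrade unevenly or remain in collapsing tissue, any of which would give patches. Dying tissue autofluoresces as well. Exceeding equally chilled single-fusion controls suggests some real complementation, but those controls cannot tell me whether it formed before or during injury, or stayed where it formed. Three collections would just repeat the damage.

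I can therefore conclude nothing reliable about the normal distribution, least of all that it is patchy. At most, the fragments complemented in these abdomens at some point. I would repeat with freshly staged embryos and a hold of roughly a day or less, compare with unchilled embryos, and confirm that chilled siblings resume development and hatch.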